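To find which neurons need a gene, fly researchers restore it using a targeting construct. If this contains the gene's own regulatory DNA, it can itself impair the behaviour under study, by an unknown mechanism. Different constructs carrying that fragment then concur, wrongly, that rescue is poor.

To time secretion, cell biologists free a tethered protein with biotin. Long starvation can delay this reporter while other assays look normal, possibly by slowing its release, so further proteins on the same tether prove no general defect. In either field, repetition cannot uncover a fault that travels with every repeat.

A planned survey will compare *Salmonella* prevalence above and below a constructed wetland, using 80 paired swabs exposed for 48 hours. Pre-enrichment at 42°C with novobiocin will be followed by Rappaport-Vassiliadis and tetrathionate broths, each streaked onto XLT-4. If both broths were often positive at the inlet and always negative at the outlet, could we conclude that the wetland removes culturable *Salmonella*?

What travels with each test here, as the fragment and tether do, is selective enrichment in liquid. Outlet cells might be gone, or they might merely be unable to grow in either broth. Whether a wetland has that effect is unknown, but the design cannot separate the explanations, and could overstate removal.

Surface-water *Salmonella* can fail in both broths, possibly through stress, yet form colonies when the pre-enrichment goes directly onto XLT-4. The outlet swabs therefore could not yet be scored negative. At both sites, add a direct streak when inoculating the broths, incubate it at 37°C, and inspect it at 24 and 48 hours. Confirm suspects by agglutination or PCR. Compare the sites using positives from all routes, and list a swab as "not detected" only if its direct plate also yields no *Salmonella*.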